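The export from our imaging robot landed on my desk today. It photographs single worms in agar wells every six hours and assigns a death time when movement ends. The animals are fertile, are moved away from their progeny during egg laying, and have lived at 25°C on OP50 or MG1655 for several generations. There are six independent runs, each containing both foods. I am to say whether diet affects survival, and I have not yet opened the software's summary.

A hasty report could say "diet has no effect" on the strength of a default logrank test, even with means a day or two apart. Automated scoring leaves the biology unchanged. At this temperature, diet chiefly alters deaths in the first ten days or so, and the survivors catch up, washing out the logrank signal.

Before looking, I am recording generalized Wilcoxon as my primary test. At each death time, I take one group's observed minus expected deaths and its variance V, then calculate Z = Σw(O−E)/√(Σw²V). Setting w to pooled survival makes early deaths count most. In R, that means `survdiff` with `rho = 1` and `strata(run)`, with lost worms censored. I will also show logrank, where w = 1.

The effect size must come from the Kaplan-Meier mean difference and its confidence interval, accompanied by the ages at 75% mortality. The software's p-value cannot cap it.

I do not know whether housing worms singly shifts the timing, so I will bin deaths by day and inspect log mortality for early separation across runs.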